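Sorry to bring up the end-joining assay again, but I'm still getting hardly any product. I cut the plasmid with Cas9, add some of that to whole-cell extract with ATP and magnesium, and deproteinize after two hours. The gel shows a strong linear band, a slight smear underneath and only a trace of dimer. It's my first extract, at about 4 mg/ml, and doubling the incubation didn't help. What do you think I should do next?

My first suspect is Cas9 still sitting on the ends. It holds on to DNA for hours after cutting, so if you add the digest directly, the extract may see very few free ends. Deproteinizing before the gel hides this.

Treat the digest with RNase A and then proteinase K, and clean it up by column or phenol extraction and precipitation. In one experiment, compare that DNA with your current substrate and with purified plasmid cut by restriction enzymes, one blunt and one leaving a four-base overhang. Give a portion of each to T4 ligase to check that the ends are ligatable.

1. If cleanup rescues joining, it was Cas9, and you can simply make a large purified batch.
2. If only the cohesive ends join, the extract is struggling with blunt ends, which are what Cas9 mostly leaves. Use more extract and less DNA, or try about 5% PEG 8000, bearing in mind that crowding can favor Ku-independent joining.
3. If T4 ligase joins the purified substrates but the extract joins none, look at the extract and conditions. Yours is on the dilute side, so titrate about 10 to 50 µg against 10 to 20 ng of DNA in 20 µl. Start with 1 mM fresh ATP, 1 mM DTT and 60 mM potassium acetate at pH 7.5 to 8, counting the salt from the extract, and try 0.5, 2 and 5 mM magnesium.

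The slight smear is probably ordinary nuclease activity. If it worsens once Cas9 is removed, lower the magnesium and incubate at 25 °C. Stain with SYBR Gold, since even a good extract may join only 10 to 30% of the input.

If cohesive ends still won't join, borrow an active extract or remake yours from more cells, aiming for 10 mg/ml or above, and freeze it in single-use aliquots. Once you have product, sensitivity to a DNA-PK inhibitor such as NU7441 will tell you whether it's classical end joining.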